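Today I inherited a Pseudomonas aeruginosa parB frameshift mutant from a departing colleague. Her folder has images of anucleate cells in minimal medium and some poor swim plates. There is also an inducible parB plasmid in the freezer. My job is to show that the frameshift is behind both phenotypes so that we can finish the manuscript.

The plasmid is tempting, but leak alone could give too much ParB, and excess also upsets segregation. Could I integrate a copy and show normal ParA and ParB instead? That wouldn't guarantee rescue either. An integrant can pass the blot and still shed empty cells and swim badly. I'd end up blaming a second mutation that might not exist.

So I'll correct the frameshift in place. I need wild-type sequence spanning it in a sacB vector, a first crossover, then sucrose selection. PCR should show that the backbone and duplication have left, and sequencing will tell me which allele stayed.

I'll freeze the intermediate too. The warning about integrants comes from just one null allele, so mine could do better. Parent, mutant, intermediate and corrected clone all go into her minimal medium for sampling in exponential phase. I'll count 5,000 cells apiece and run separate swim and swarm plates.

If correction cures the defects, I can write that they map here, allowing that ParA loss may contribute. If it doesn't, I'll look elsewhere in the genome.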